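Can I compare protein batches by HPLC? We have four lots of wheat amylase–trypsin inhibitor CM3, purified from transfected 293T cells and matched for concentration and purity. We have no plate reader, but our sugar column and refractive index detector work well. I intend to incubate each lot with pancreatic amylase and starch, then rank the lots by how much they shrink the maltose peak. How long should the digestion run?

Change the enzyme before optimizing the time. Recombinant CM3 can fail to inhibit either amylase or trypsin, despite its family name. All four lots could give the same maltose peak as buffer, however good your chromatography is, and that alone would not show misfolding.

The best-supported target for 293T-derived CM3 is α-glucosidase. Preincubate the yeast enzyme with a CM3 dilution series in phosphate, pH 6.8, for 10–15 minutes at 37 °C. Add maltose near or below its Km, stop with heat while product formation is still linear, and quantify glucose. Remove Tris, imidazole, glycerol and sugar stabilizers from the lots beforehand.

After subtracting no-enzyme blanks, calculate inhibition as 1 − (glucose with CM3 / glucose with buffer). Fit the curves and express each lot's potency as 100 × IC50(reference) / IC50(lot).

Support for this target is limited, and the HPLC version needs validating. Check that fresh CM3 inhibits dose-dependently, that acarbose inhibits, and that a mock purification does not. If fresh CM3 does nothing, try another α-glucosidase source before rejecting it.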